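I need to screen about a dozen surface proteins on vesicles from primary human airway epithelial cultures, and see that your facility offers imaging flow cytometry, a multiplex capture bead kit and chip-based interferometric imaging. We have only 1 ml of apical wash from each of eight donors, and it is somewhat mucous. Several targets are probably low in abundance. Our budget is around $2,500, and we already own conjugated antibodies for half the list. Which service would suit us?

I'd use the multiplex capture bead kit, provided it covers your targets. It needs little material, and pooling many vesicles on each bead helps with scarce proteins. Results are semiquantitative and don't resolve individual vesicles.

1. Check your list against the panel, which is usually weighted towards immune markers. Your antibodies may detect missing targets if their fluorophores suit the kit, typically APC, but each generally needs its own well.
2. Dilute the washes two- to fourfold in PBS, then clear at 300 × g for 10 minutes and 2,000 × g for 20, since mucus clumps beads. If they remain viscous, try size exclusion and reconcentrate. Avoid DTT, which can damage epitopes.
3. Pilot spare or pooled wash at two or three inputs, with buffer and isotype controls. Capture overnight for sensitivity.
4. Run all eight donors together, starting around 100 µl of original wash per well and reserving some for confirmation. Isotypes may miss antibody sticking to vesicles, so check any weak hit you plan to pursue against identically processed vesicles from cells lacking that protein.

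Get a quote for the total well count first, because six separate detection antibodies already means 48 wells before controls and could exhaust your budget.

Choose the chip if weak targets remain undetectable or you need colocalisation on single vesicles, limiting it to two or three proteins for cost. Imaging flow is better if most targets are off the panel and reasonably abundant, but can miss dim vesicles.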